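**Testing parts out of context**

A molecule that relies on its neighbours can seem inert when tested without them. A mutant of the gene activator EWS/FLI, for example, can barely work on an isolated DNA repeat, yet work fully on the natural promoter containing that repeat. Nearby factors possibly make up for its weakness.

*Worked case*

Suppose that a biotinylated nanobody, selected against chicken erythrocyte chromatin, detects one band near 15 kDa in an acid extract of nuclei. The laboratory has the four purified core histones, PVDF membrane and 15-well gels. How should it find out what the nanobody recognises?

The candidates normally live in complexes, and separating them removes any surface that they form together. Each purified histone is like the isolated repeat, while the extract retains the neighbours. Single-histone lanes could all be blank, prompting a needless hunt for a modification.

Denaturation does not exclude this. A nanobody can produce a sharp band while binding only the H2A–H2B heterodimer, probably because comigrating partners reassociate as SDS leaves the membrane.

Keep the original gel conditions. Run extract, each histone, H2A plus H2B, H3 plus H4, and all four, holding each protein at the same amount, about 0.5–1 µg. A reactive pair with blank components indicates partner dependence. Confirm it by incubating blotted subunits with soluble partner before probing, and by ELISA comparing subunits with assembled complexes.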